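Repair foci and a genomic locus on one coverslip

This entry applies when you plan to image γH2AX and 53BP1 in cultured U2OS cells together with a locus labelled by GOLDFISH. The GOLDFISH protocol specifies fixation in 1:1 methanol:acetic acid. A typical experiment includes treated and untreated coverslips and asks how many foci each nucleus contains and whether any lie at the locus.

The acetic acid matters here because γH2AX is a histone mark. Applied before the antibodies, this fixative erases nearly all γH2AX foci after mild damage and roughly two-thirds after heavy damage, most likely by dissolving histones out of chromatin. Some 53BP1 foci stay visible, so that channel cannot certify the other.

1. Fix in prechilled 100% methanol for 5 minutes at −20°C, and wash three times in PBS. This fixes the cells without exposing them to acid.
2. Block in 1% BSA for 1 hour at 37°C to limit background.
3. Apply primary antibodies overnight at 4°C, then fluorescent secondaries for 1 hour at room temperature. Alexa Fluor 488 and 555 are both suitable. Finishing both incubations now is the essential step, because completed staining withstands the acid without crosslinking.
4. Refix in fresh, ice-cold 1:1 methanol:glacial acetic acid for 20 minutes at −20°C. Wash three times in PBS and start GOLDFISH, which now has the fixation it needs.
5. Set thresholds on fully processed coverslips, and compare only samples prepared alike. Counts mostly resemble those with methanol alone, though 53BP1 counts can rise after heavy damage. In damaged cells, contrast can sink to about a third, and γH2AX–53BP1 colocalization falls by about a quarter.
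6. Validate each antibody before the main run, since outcomes vary among laboratories. Compare counts and contrast with methanol alone, acid before staining and acid after staining. Use untreated cells and cells given 1–10 μM etoposide for 2 hours, as mild damage exposes losses best.
7. Recount after GOLDFISH to catch any further loss.

If both orders lose foci, a different antibody or a light crosslink after staining may help, but confirm that FISH still works. Unless acid first matches methanol alone for your antibody, complete the staining before the acid.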